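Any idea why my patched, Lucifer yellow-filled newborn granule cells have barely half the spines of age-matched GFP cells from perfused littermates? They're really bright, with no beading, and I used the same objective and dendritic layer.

I'd suspect slicing and patching first. Young granule cells can show a drop this large even with bright, unbeaded fills, possibly because new spines retract, though the responsible step is uncertain. Lucifer yellow is also phototoxic under illumination. Less likely, a bright shaft is masking thin spines, or you're patching less mature cells.

Count unpatched GFP cells at similar depth in the same slices, or identically handled ones. Normal counts point to patching, dye or cell selection, while low counts implicate slicing or fixation. To check detection, stain with anti-Lucifer yellow in far-red and reimage without saturation.

Next time, fill for about ten minutes with minimal light, or use 0.2% biocytin, and fix immediately. The gap may persist with either label, so take absolute densities from perfused tissue and compare fills only with other fills. Ratios between groups should carry across preparations better than densities do.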